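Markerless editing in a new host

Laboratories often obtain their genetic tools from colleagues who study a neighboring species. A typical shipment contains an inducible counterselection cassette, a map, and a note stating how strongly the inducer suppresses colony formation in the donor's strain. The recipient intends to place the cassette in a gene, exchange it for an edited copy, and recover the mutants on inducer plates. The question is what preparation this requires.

Expecting slightly weaker selection is unsafe, because it may vanish. Xylose-inducible fst-sm cassettes carrying XylR(A7S) or XylR(A7T) perform alike in Streptococcus mutans, yet in S. gordonii A7T selects about a thousandfold and A7S hardly at all. Few strains have been examined, so test yours.

Sequence the whole cassette to establish its allele. Insert several variants at the intended locus, and plate dilutions of several clones with and without inducer. Choose one that grows normally uninduced and loses at least a thousandfold in count when induced. If counts barely fall, change the variant instead of screening more colonies.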